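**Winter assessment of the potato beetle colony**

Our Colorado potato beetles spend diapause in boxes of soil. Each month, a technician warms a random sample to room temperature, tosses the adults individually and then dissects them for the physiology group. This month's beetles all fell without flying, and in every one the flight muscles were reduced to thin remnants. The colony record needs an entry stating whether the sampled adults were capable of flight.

Tossing is the standard check, and its weakness is that dormant beetles with working muscles may not react. Where that is possible in a species that avoids wetness, a wet earthen tile standing in water can provoke escape by air. These specimens, however, had wasted flight muscles. Their failure has a physical explanation, so the usual reading stands.

1. Match each toss score to its dissection record, because the anatomy is what distinguishes inability from reluctance.
2. Enter the sampled adults as unable to fly, with degenerated flight muscles. No additional stimulus is needed, since motivation cannot replace missing muscle.
3. Give the date and the number flying out of the number tested, so that readers can see how much material supports the entry.
4. Continue monthly tossing with the same warming and handling until after arousal. Muscles can regrow, and consistent conditions keep the months comparable.
5. Keep reading the dissection notes alongside the scores. Beetles that fall despite well-developed muscles would be a reason to reconsider the stimulus.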